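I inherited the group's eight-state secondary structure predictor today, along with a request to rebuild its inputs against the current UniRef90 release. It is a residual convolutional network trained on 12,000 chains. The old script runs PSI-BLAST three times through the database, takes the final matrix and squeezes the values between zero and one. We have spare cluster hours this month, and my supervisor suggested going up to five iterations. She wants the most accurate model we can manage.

Would five iterations actually help? They would find remoter family members, but I am labelling the query's residues, and remote members can differ in local structure. I should expect accuracy to slip with every extra round. The first profile, which our script throws away, is the one I most want back.

I'll therefore stop at two iterations and keep both matrices, passing `-save_each_pssm` and `-save_pssm_after_last_round` alongside `-out_ascii_pssm`. After confirming on a handful of chains that two files appear, I'll place their log-odds blocks side by side, making 40 columns next to the one-hot encoding. A search that converges early gets its first block twice. This could buy a point or two over our present input, and more over round 5.

The sigmoid can go as well, since it blurs the differences among strong scores. That gain is smaller and less certain.

Not every lab sees this pattern, so the spare hours will go into checking it. I'll train on the stack and on single rounds, including the third, with and without squashing, then repeat across seeds and bootstrap the validation differences by chain.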